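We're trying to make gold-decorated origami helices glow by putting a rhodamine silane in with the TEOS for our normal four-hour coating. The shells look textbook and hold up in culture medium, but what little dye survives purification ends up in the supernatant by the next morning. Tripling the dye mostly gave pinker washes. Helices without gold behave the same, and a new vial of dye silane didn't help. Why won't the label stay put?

Most likely TEOS builds the shell before the bulkier, slower dye silane can bond into it. The dye mostly adsorbs, so adding more just enriches the washes.

Coat as usual without dye, purify, then rotate with dye silane alone (start near 1 mM) for three days in the dark. Mixing the two does work in some recipes, so check by comparing overnight dye loss in medium against your current prep. If it still leaks, try prehydrolyzing the dye silane in slightly acidic aqueous ethanol for an hour, checking the coating pH after addition, then cap with dye-free TEOS.

Alternatively, the dye may be in tiny free silica particles, so include a DNA-free reaction. Spin the pink supernatant through a 10 kDa filter alongside a free rhodamine control. Color passing through indicates unbound dye, while retained color suggests particles, so add less TEOS, more slowly.

The surest fallback is dye-labeled staples under your normal coating, placed at least 10 nm from the gold to limit quenching.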